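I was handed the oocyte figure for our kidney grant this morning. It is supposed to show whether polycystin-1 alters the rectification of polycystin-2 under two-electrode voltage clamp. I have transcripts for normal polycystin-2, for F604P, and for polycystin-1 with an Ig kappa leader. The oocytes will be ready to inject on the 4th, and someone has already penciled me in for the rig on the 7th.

That booking has to move to the 11th. Wild type needs roughly 90 ng per cell and a full week, and after only three to five days I would see just background.

Could I keep the slot by using F604P? No, because this polycystin-1 strengthens the mutant's outward rectification while weakening the wild type's. My figure would be backward.

I'll inject spares, age water controls alongside them, and require that an equal amount of dominant-negative D643K mRNA suppress the current. Seven days isn't a proven optimum, so I'll sample day 5 too.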